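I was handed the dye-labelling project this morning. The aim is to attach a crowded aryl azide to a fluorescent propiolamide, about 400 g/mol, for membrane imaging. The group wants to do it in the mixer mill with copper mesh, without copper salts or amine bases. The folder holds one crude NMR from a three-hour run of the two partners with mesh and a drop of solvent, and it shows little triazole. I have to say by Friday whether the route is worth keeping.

I can't judge the route until I have added sodium ascorbate and milled for 6–8 h. A reductant feels backwards, since the metal has to be oxidized to reach Cu(I). Yet with bulky partners it can roughly triple the early yield, and the extra hours can take a modest yield to a good one. Perhaps it frees Cu(I) from surface oxides and keeps it reduced, though that is unproven.

First I'll check the azide's thermal and impact stability and remove any leftover sodium azide, which forms explosive products with copper or dichloromethane. Then I'll rinse the mesh with 1 M HCl, water and acetone, dry it and cut 5 mm squares.

For 0.025 mmol I need 10 mg of alkyne, 0.0375 mmol of azide, 5 mg of ascorbate (one equivalent) and 80 mg of mesh, which is eight times the alkyne's mass. These go into a 1.5 mL steel jar with five 3 mm balls. Dichloromethane at 0.23 µL per milligram of solids, counting the mesh, comes to about 25 µL. Matching jars without ascorbate will be my controls.

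I'll mill at 30 Hz and measure conversion by NMR against an internal standard at 3, 6 and 8 h, carrying on if it is still climbing. I'll also inspect the mesh, because etching suggests activation while mere fragmentation does not. Afterwards I'll rinse out with dichloromethane, wash with 1 M HCl, water and brine, and run a column. If anyone wants a copper salt for comparison, it gets the same milling time.

The evidence behind this is thin, covering very few substrates at milligram scale, so I won't promise a yield for our dye. Friday's answer will rest on my own time course. If we need more material later, I'll scale up gradually in a larger, shielded jar and repeat the time points.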